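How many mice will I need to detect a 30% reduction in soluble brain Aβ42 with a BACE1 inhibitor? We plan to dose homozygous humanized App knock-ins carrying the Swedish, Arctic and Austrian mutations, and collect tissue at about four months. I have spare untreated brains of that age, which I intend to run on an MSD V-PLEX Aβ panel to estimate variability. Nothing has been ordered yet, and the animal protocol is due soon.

Most people would buy the 6E10 panel, because Arctic sits in the 4G8 epitope, and put the pilot variance into a power calculator. Yet 4G8 is described as more sensitive in such brains despite the substitution. That matters because treatment pushes scarce peptide toward the quantification limit, where your variance estimate stops applying.

Make 4G8 your default. Its advantage is poorly documented, so ideally titrate one pooled extract on both kits, beginning undiluted. Take the kit that quantifies Aβ42 at the greatest dilution with good linearity and spike recovery. Confirm that your lowest pilot sample remains quantifiable at 70% strength, with room to spare.

Next, assay the brains individually and calculate s, the standard deviation of their natural-log concentrations. For 80% power at two-sided 5% significance, mice per group ≈ 2 × (1.96 + 0.84)² × s² / (ln 0.7)². Round upward and allow extra for small samples and losses.

Any constant under-reading of Arctic peptide should cancel between treated and vehicle homozygotes, so define your endpoint as percentage reduction.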